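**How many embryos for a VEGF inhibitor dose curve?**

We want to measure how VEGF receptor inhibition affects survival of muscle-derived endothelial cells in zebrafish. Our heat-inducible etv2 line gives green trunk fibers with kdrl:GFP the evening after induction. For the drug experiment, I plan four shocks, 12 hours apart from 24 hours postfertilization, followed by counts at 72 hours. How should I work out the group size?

Change the induction before calculating anything. With four shocks, your vehicle group will probably have next to no ectopic cells, leaving no baseline for the drug to reduce. Etv2 is normally a short-lived developmental signal, and repeatedly restoring it can remove the kdrl:GFP response altogether. It also dims native vessels and causes cardiac edema, which you could mistake for drug effects.

Shock once at 24 hours for 30 minutes at 38.5°C. That should leave a robust signal at 72 hours. The support for this is qualitative, so pilot one, two and four shocks without drug, including equally heated siblings that lack the etv2 transgene.

Use the single-shock counts for planning. For 80% power at a two-sided 5% level, you need roughly 16 × (SD/difference)² embryos per group for a two-group comparison. Track cells and stain for apoptosis too, because disappearing GFP can mean reversion or death.

If you validate in human cultures, choose their schedule separately. They can convert over several days of constant ETV2, so test that with and without a washout.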